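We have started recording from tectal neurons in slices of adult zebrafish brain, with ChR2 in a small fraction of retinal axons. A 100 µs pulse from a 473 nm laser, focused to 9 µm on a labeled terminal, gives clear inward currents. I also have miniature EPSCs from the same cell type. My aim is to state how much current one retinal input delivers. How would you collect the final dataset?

A directly illuminated terminal can give different-sized responses depending on how hard it is driven. Close to threshold, it may release roughly one vesicle after a long, variable delay, giving perhaps 40% of the full current. The customary setting of 50% failures can therefore understate an input even when you average only successes.

Give every terminal its own energy series, starting too weak to evoke anything. Record 80–100 trials per setting and look at least 10 ms beyond the pulse. Follow success amplitude and failure rate until both reach a plateau, and confirm that onsets have become early and uniform. Report the success amplitude at the first setting that meets all these conditions.

Rely on your narrow focus to select one axon. With the light at that setting, walk it away in 2 µm steps, expecting silence within about 9 µm. Distrust any further amplitude jump above the plateau. TTX should abolish responses, though that does not prove release is normal.

The evidence is limited and inconsistent, so test this in your fish by overlaying threshold, plateau and miniature amplitude distributions.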